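Someone estimating how activity propagates through a neural network would naturally assume that a method advertised as tolerating incomplete sampling works with any number of cells. With calcium imaging's fixed cells and slow frames, however, small samples give low estimates, and animals with fewer recorded neurons seem biologically different.

Dopamine transporter imaging has a similar trap. Scaling a small head to a standard template over-enlarges the target region, so a fixed count of the brightest voxels captures just its centre and reads high. Both scores carry information about size that is read as function.

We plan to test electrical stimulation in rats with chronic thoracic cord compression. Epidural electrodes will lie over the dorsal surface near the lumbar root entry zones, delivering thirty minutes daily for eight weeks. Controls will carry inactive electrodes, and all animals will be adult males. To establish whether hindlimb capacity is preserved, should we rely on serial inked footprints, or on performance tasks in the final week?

The intervention can reach a second influence on the measurement, and groups unequal in that influence will seem unequal in function. Here it is pain, which dorsal stimulation could shift either way. The sorer group may be underrated, and useful stimulation dismissed or useless stimulation endorsed. Pain cannot be matched afterwards as neuron counts can, so we need other tests.

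Choose the performance tasks. In compressed mice, a more capable but hypersensitive group can rank last on stride and stance, probably through guarding. In rats, treat this as a suspicion to check.

1. Pair footprints with von Frey and tail flick tests at baseline and fortnightly, using rat-appropriate settings and including shams.
2. At the endpoint, measure swimming speed, which takes load off the paws.
3. Begin rotarod training only then, because it could act as rehabilitation.
4. Rank capacity by swimming and rotarod relative to shams. Suspect guarding if the better performers are more sensitive and have worse footprints.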